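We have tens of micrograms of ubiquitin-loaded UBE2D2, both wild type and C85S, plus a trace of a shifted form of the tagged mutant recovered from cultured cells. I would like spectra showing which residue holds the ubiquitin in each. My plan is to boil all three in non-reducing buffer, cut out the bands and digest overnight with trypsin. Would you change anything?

Keep that plan for the purified pair. At such abundance, expect enough diglycine to remain on both cysteine and serine for ordinary fragmentation. Avoid thiols and iodoacetamide throughout, and search for 114.0429 Da additions on lysine, cysteine, serine and threonine against uncharged controls.

Run that pair first to test your handling. Give the cellular sample SDS at room temperature, because heating can shed ubiquitin you cannot spare. Overnight digestion at pH 8 can do likewise, so a blank would not establish absence. In that event, consider brief digestion at pH 5, checking this unvalidated option on the purified pair.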